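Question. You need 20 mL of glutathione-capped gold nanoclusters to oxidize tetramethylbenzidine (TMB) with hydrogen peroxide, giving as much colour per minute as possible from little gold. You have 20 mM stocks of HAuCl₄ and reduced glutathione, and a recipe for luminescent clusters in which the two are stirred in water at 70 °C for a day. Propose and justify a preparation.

Model answer. The available recipe was developed for one property, and we want another. Conditions that suit the first need not suit the second, so even settings that the recipe leaves to themselves have to be reconsidered.

Here the recipe delivers light emission, we need catalysis, and the unattended setting is pH, which the reagents bring to about 2. Following it would sacrifice most of the attainable activity. It is an empirical fact, with no proven mechanism, that clusters grown at pH 10 oxidize TMB roughly 30 times faster, despite similar size and ligand content.

I would therefore mix 14.72 mL water with 2.00 mL fresh HAuCl₄ stock and quickly add 3.00 mL glutathione stock. Before heating, I would add 280 µL of 1 M NaOH and confirm a pH near 10. After 24 hours at 70 °C and 500 rpm, I would exchange the product into phosphate-buffered saline three times on 10 kDa filters. The TMB reaction itself should run at about pH 3, because these clusters are best grown in base but used in acid.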